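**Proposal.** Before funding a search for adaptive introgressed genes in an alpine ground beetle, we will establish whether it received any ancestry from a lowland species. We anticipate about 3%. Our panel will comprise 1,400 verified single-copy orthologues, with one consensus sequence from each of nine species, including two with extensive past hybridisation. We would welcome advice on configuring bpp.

**Review.** Most referees would ask about paralogues, but the verified orthologues deal with that.

My concern is that a yes-or-no decision will rest on analytical choices whose influence no error bar records. An estimate can replicate perfectly so long as those choices stay put. In brain imaging, the network layer that best matches an auditory region holds across listener groups, yet changes with the matching metric.

Here the loci are the listeners, while the chosen species and events are the metric. You could fund a search for nothing, or cancel a worthwhile one.

Given one sequence per species, decisive support for a few percent can be gained or lost by changing the species or the other gene flow modelled. Only one event documents this, so test your own. Budget first for nine-species runs, then for triplets and five-species sets containing the hybridising pair. Fit both larger sizes with and without their hybridisation. Require Bayes factors above 100 throughout, and commit to calling the event unresolved if the analyses disagree.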